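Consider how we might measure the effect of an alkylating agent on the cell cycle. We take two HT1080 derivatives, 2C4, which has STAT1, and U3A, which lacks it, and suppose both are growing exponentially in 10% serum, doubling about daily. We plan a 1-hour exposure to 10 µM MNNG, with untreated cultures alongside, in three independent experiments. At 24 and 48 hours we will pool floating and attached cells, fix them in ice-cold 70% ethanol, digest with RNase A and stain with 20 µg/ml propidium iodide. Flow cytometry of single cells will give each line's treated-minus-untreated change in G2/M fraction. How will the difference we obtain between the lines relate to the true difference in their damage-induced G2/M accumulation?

The obvious reading is that the measured difference will match the true one. Once RNA is digested, propidium iodide fluorescence is proportional to DNA content, so cells in G2 or mitosis appear at twice the G1 signal. Subtracting each line's untreated fraction removes any baseline difference, and gating on single cells stops pairs of G1 cells from being counted as G2/M.

What could undo this is unequal loss of cells. STAT1 can promote apoptosis, so MNNG might detach more cells in one line than in the other, and mitotic cells are loosely attached in any case. If we harvested only the monolayer, we could discard a different share of each line's G2/M population and mistake that for a difference in accumulation. However, we pool floating and attached cells, so detachment does not remove them. Cells with extensively fragmented DNA fall below the G1 peak, where we can count them separately and exclude them by the same rule in both lines. The similar doubling times also mean that neither line reaches G2 sooner merely because it normally cycles faster, and our two time points span about one and two cycles.

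The straightforward reading therefore holds. At each time point, the difference we obtain should estimate the true difference in damage-induced G2/M accumulation in both direction and approximate size, within the scatter of our three experiments.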